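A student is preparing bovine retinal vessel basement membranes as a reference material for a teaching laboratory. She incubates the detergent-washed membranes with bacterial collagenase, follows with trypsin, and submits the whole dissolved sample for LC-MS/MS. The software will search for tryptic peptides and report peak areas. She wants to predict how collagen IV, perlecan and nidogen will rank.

**Should she predict that collagen IV will come last?**

No. The search misses its helical fragments, but its collagenase-resistant NC1 domains remain and probably provide strong peptides. She should expect it among the leaders.

**How should she measure its prominence?**

She should add its chain areas, divide by the area of all matrix proteins, and multiply by 100. Human retinal vessels suggest around 15–20%, which needs checking in cattle.

**What provides a quick quality check?**

The α1 area should be roughly twice α2, with acceptable scatter judged from her replicates.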